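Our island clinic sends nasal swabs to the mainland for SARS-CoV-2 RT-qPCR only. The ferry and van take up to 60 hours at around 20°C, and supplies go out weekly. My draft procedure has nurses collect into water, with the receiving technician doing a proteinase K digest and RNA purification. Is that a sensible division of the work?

Supply the nurses with tubes that already contain proteinase K, 0.4 mg in 1 mL of nuclease-free water. Even dilute and unbuffered, it lasts a fortnight unrefrigerated, which covers your deliveries. It should preserve viral RNA for three days, whereas your draft leaves nasal RNases working throughout the crossing. The technician can then give sealed tubes 30 minutes at 37°C and 30 at 75°C before purification, assuming they remain infectious until inactivation is verified locally. Any gain in sensitivity has yet to be measured, so compare paired patient swabs before reporting.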